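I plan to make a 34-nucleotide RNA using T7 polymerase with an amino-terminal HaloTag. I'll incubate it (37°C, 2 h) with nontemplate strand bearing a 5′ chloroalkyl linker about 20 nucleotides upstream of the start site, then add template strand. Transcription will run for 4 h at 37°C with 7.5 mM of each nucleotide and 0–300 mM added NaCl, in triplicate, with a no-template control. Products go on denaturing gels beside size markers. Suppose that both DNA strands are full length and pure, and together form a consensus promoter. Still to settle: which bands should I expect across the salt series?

The likeliest way to be misled here is incomplete tethering. Free polymerase would make the right RNA at low salt, and your no-template lane would still be blank, but the product would fade as salt weakened promoter binding. For that to dominate, most of the coupling would have to fail. HaloTag reacts rapidly and irreversibly with chloroalkanes, so two hours at ordinary micromolar concentrations should be ample. The upstream attachment also leaves the recognition sequence free and puts the promoter near the polymerase's amino-terminal region. An SDS gel showing the shifted conjugate would confirm coupling if yields disappoint.

The other thing that control cannot reveal is extension of the RNA itself, since it contains no transcript. Over four hours at high nucleotide concentrations, accumulated RNA can rebind the polymerase, fold back and prime on itself. That can consume a substantial share of a short transcript, depending on its 3′ sequence. However, salt suppresses this rebinding, while the tether keeps the promoter at a high local concentration. Extension should therefore mainly affect your low-salt lanes, and could make the 34-mer look weaker there despite vigorous transcription.

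With enough magnesium for 30 mM total nucleotide, expect a runoff band at about 34 nucleotides throughout the series, probably with close neighbors one or two nucleotides longer. At 0–100 mM added NaCl, expect longer bands or a smear above it. These should fade through 200–300 mM, leaving the runoff as the dominant product, although total RNA may fall somewhat at the highest salt. Abortive products of roughly 2–8 nucleotides may persist, but will stain poorly or run off the gel. The no-template control should lack the runoff band. A general nucleic acid stain will also show the DNA strands, so use a DNase-treated aliquot to resolve any overlap, and size against RNA markers.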